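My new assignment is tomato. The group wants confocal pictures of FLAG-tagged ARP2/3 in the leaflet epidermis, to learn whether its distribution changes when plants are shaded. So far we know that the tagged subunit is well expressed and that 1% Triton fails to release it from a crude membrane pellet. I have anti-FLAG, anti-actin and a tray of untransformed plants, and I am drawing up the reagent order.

I need to order MBS, an amine-to-thiol crosslinker. ARP2/3 that clings to isolated membranes can nevertheless escape from aldehyde-fixed tissue, and saponin is no proven cure. Leaflets will get 400 µM MBS for 20 minutes before any aldehyde, followed by 200 µM alongside 2% formaldehyde and 0.5% glutaraldehyde for an hour. I will use PIPES-based buffer with 0.05% Triton for both, and permeabilize at 0.1% after freeze-shattering. Transfer to tomato is uncertain, so I will pilot with and without MBS, using actin for access and untransformed plants for background.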